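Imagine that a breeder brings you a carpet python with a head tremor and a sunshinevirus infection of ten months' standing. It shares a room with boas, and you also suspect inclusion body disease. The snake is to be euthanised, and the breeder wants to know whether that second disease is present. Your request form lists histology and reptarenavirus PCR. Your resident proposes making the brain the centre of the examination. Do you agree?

Some of you will hesitate, because you remember that brain can be a poor specimen in this infection. Think about when that is true. In carpet pythons experimentally infected for months, the brain has the most consistent lesions and still gives no sunshinevirus in routine culture. When you want to grow that virus, you turn to filtered, high-load oral-cloacal swabs, and to liver and kidney.

Now read the form again. It asks for histology and PCR. Neither requires a virus to grow, so the culture problem cannot arise. You have a snake with neurological signs, and you want to examine the organ responsible. Your resident is right.

Here is how you proceed. First, collect blood before euthanasia for reptarenavirus PCR. Second, remove the brain promptly with clean instruments, before it begins to deteriorate. Third, freeze a small fresh portion for PCR, and fix the rest, including hindbrain, in neutral buffered formalin. Fourth, take your normal set of other organs, including liver, kidney and pancreas, since inclusions can appear there as well. Fifth, ask the pathologist to describe the brain lesions and search for eosinophilic inclusions in the cytoplasm. Finally, read those findings together with the reptarenavirus result.

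Why do you need both? The lesions of the two diseases overlap, so damage alone may not separate them. And why not settle for a swab? A swab positive for sunshinevirus tells you about the infection you already knew of. It cannot exclude a second one, and the second one is what the breeder is asking about.

So tell your resident to go ahead, take the brain, and submit it alongside the reptarenavirus PCR.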